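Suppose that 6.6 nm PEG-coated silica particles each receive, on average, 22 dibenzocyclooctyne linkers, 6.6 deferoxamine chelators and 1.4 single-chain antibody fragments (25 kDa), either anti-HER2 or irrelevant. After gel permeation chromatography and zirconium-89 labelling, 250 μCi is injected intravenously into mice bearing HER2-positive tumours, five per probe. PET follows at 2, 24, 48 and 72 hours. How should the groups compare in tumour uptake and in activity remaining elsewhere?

The anti-HER2 group should show higher tumour uptake, with similar activity elsewhere in both groups. Both probes enter through leaky tumour vessels, but only one is retained by binding. Could the attached fragments obscure this by enlarging particles already near the kidney's filtration limit? They may slow excretion, but both probes carry the same load of 25 kDa protein, linkers and chelators, so circulation and passive accumulation should change together. The expected contrast therefore holds. At 2 hours, blood activity will dominate both sets of images. By 24 to 72 hours, targeted tumours should be clearly brighter, while blood activity falls in parallel and liver, spleen and kidney signals remain broadly comparable.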